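# Loading dilute cytokines into photocured hydrogels

When you photocure a dilute protein into a hydrogel, very little may come out in detectable form. In 4 kDa PEG diacrylate (PEGDA), cured with 0.5% Irgacure 2959 for ten minutes at 365 nm, TGF-β1 and IL-4 at tens of µg/mL give under 2% ELISA-detectable release into PBS. Lysozyme at 10 mg/mL releases completely from 575 Da PEGDA, so that pilot would mislead you. Concentration is a possible reason, but protein, gel and assay also differ.

## Why it happens

Initiator radicals probably damage the cytokine: in solution with albumin carrier, light plus initiator abolishes TGF-β1's ELISA signal, whereas light alone does not. Chemical tethering or trapping in the mesh may contribute. With 20 kDa PEGDA, TGF-β1 release rises many-fold but stays under 10%.

## What to do

Pilot release of your real protein at its working concentration. Also assay it in solution untreated, with light only, with unlit initiator, and with both. Loss only with both implicates the cure; normal readings leave tethering or trapping possible. Carry a dilute spike through your buffer, tubes and storage to catch handling losses.

If the cure or gel is implicated, first try loading afterwards. For IL-4, copy this whole procedure before varying it:

1. Cure blank 100 µL gels of 10% w/v 4 kDa PEGDA.
2. Wash each in 5 mL PBS at 37 °C for five days, then sterilise.
3. Soak each in 500 µL of 2.2 µg/mL IL-4 for 24 hours at 37 °C.
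4. Release into 2 mL medium with 10% fetal bovine serum, replaced at each sampling.

These gels release about two-thirds of their estimated uptake within a week. Loading order is a likely but not established reason for the better recovery, since medium, washing, dose and load estimation also differ. Running cured-in and soaked gels side by side in the same medium will settle it.

For longer release, include 5% w/v 3-sulfopropyl acrylate potassium salt (SPAK), an anionic comonomer, in step 1. Expect declining IL-4 levels above 1 ng/mL for about ten weeks instead of three; 1% barely helps.

## How far it reaches

Even concentrated lysozyme cured into SPAK–PEGDA emerges with roughly half its activity or less, including when printed with brief exposures and the initiator LAP. Irgacure 651 or protective additives can improve model-protein recovery; check them first with cytokines. Check soak loading first with other proteins, especially acidic ones, and in vivo.

## The decision

Cure a dilute cytokine in only if pilot gels release enough active protein. Otherwise, rule out handling losses and try soaking it into washed blank gels.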